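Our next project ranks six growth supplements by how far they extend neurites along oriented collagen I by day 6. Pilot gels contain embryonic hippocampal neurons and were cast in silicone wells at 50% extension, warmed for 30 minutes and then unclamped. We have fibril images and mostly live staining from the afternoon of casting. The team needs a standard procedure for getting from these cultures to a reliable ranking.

1. **Replace the pilot gels before dosing.** Unclamping set collagen can kill most neurons within three days despite good early staining, probably by passing stress to the cells. Any ranking would rest on a few survivors. The essential change is earlier release, which preserves survival even at 50% extension.
2. **Calibrate the hold with labelled collagen.** Choose the earliest release that aligns well once short fibrils appear. Repeat this when batch, pH, concentration or temperature changes, since each affects gelation.
3. **Coat the wells so that collagen adheres.** Treat wells about 0.35 mm deep in 1 mm PDMS with 2 mg/ml dopamine in 10 mM Tris, pH 8.5, for two hours. Rinse and dry them.
4. **Extend by 30–40% and fill.** Alignment levels off beyond about 30% and runs perpendicular to the pull. Use ice-cold, neutralized 2.5 mg/ml collagen carrying 2–4 million cells/ml, and cast unstretched controls alongside.
5. **Unclamp at the calibrated time, about five minutes at room temperature.** Short fibrils can apparently still rotate at this stage. Afterwards, give the gels 30 minutes at 37 °C and add medium.
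6. **Confirm survival on day 3 or later.** Compare spare untreated gels with the controls by live/dead staining and a metabolic assay. This check matters because evidence for the delayed loss is qualitative, covers one neuron type at 50% extension, and sets no latest safe release time.
7. **Score alignment separately, since living cultures can be disordered.** Average cos(2θ) at several depths, where θ is the fibril or neurite angle from the intended axis. One is perfect and zero means no net alignment. Buckling suggests late release, while random fibrils suggest premature release.
8. **Rank supplements only in batches passing both checks.** Compare day 6 neurite extension with vehicle controls from the same casting, so that casting differences are not mistaken for supplement effects.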